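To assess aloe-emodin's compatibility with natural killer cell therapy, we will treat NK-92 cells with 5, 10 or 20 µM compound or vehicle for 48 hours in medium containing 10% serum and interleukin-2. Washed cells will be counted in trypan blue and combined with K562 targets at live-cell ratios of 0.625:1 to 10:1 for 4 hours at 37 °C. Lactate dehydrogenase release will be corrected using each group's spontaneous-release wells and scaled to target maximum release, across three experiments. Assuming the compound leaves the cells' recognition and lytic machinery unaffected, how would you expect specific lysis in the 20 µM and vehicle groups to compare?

An NK-92 cell in this experiment spends two days with aloe-emodin, supported by serum and interleukin-2. At 20 µM it may divide more slowly, and some of its neighbours may die. It is then washed and counted, however, and effectors are added by live-cell number. A smaller harvest therefore does not mean fewer killers per target. Lactate dehydrogenase leaking from damaged effectors is subtracted using that group's own spontaneous-release wells, provided these match each effector density.

A subtler possibility is that the cell excludes trypan blue while already entering apoptosis, and then fails during the four-hour assay. If roughly a tenth of counted cells were in that state, a nominal 10:1 ratio would become 9:1, a small shift on a series spanning sixteenfold. A substantial loss of killing would require a large hidden dying population, which would probably also show up as poor viability and high spontaneous release. Annexin V staining would be worthwhile if those signs appeared.

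During washing, the cell loses the surrounding compound and some of what it has absorbed. Carryover should be far below the treatment concentration, making direct K562 killing within four hours or appreciable colour interference unlikely. The brief wait without interleukin-2 is shared by both groups.

With recognition and lytic machinery unaffected, specific lysis should be about the same in the 20 µM and vehicle groups, rising with effector ratio along overlapping curves. That would show preserved killing per surviving cell. Viable cell yield should be reported alongside it, since compatibility with therapy also depends on survival and expansion.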